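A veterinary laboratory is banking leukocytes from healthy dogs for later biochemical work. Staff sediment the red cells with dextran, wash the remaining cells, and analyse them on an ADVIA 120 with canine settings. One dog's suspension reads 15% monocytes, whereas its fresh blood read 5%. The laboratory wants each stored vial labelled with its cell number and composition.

Label vials using the baso-channel total and a differential from a stained cytospin or flow cytometry with canine markers.

1. Why distrust the 15%? Isolation makes neutrophils release myeloperoxidase, so this peroxidase-based analyser can count some as monocytes.

2. Why keep the total? The baso channel reads nuclei, which enzyme loss leaves unchanged. Multiply its concentration by vial volume, then by each independently measured fraction.

3. Does this hold in dogs? The mechanism should apply, but evidence is limited. Compare blood and suspension plots for a leftward neutrophil shift with an unchanged baso pattern.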